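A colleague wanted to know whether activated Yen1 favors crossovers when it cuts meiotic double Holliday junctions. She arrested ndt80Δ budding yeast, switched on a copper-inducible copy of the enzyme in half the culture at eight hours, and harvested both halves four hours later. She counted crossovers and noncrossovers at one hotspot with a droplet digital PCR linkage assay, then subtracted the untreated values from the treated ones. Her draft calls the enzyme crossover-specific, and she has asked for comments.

The subtraction cannot support that claim, however accurately the droplets are counted. Arrested ndt80Δ cells keep making double-strand breaks, which supply young intermediates that mature into noncrossovers. Yen1 probably cuts some of these, so the treated half loses background noncrossovers that the untreated half still makes. Subtracting the full background can make an unbiased enzyme look crossover-specific.

She should repeat the experiment with Rec104-FRB in an anchor-away strain, where rapamycin removes this break-forming protein from the nucleus. She should let junctions form normally until about 80–85% of cells are fully synapsed, add 1 µg/mL rapamycin, and wait about an hour. Copper should go in only once background products have stopped rising, at a time established in a pilot. A rapamycin-only culture must stay flat through the final harvest.

Within the induced culture, she should then divide the crossover gain since induction by the noncrossover gain. A value near one indicates unbiased cutting. A value well above one would support a preference, although only for accumulated junctions at this hotspot.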